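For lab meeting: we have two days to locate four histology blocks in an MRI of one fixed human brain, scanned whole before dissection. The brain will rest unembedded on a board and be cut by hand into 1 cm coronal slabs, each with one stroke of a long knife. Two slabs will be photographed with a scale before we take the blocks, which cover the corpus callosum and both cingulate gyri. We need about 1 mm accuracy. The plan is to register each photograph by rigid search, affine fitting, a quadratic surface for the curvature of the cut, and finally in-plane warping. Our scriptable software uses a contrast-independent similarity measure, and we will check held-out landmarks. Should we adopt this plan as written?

A single stroke of a long knife should leave a smooth cut, so a quadratic surface sounds reasonable. But the cut is smooth in the brain as it lies on the board, and I need its shape in the brain as it was scanned. What could change between the two?

Fixation shrinkage is not much of a candidate, since the brain was already fixed. Different image contrast is handled by the similarity measure, and gentle overall sag should be absorbed by the affine and quadratic terms.

Movement of the hemispheres is harder to dismiss. I know from anatomy that above the callosum they are separated by a deep fissure, and nothing holds this brain in position. One could slide or twist a few millimetres forward under its weight or the knife. A flat cut would then map into the MRI with a step between the two cingulate gyri, exactly where our blocks lie. A quadratic cannot make that step, and in-plane warping cannot move tissue forward or backward.

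Would we notice? The callosum and cingulate run from front to back, so neighbouring coronal sections look much alike. The final warp could make a section from the wrong depth match beautifully. Even held-out landmarks could agree if we picked them on the resampled slice, because the bottom of the cingulate sulcus is really a line that appears at every nearby level. A correct fit and a 3 mm miss could therefore both pass.

I cannot say this brain will shift, but the risk seems substantial against a 1 mm tolerance, and scripting a remedy for two photographs should fit within two days.

So I would amend the plan. After the quadratic fit, and before in-plane warping, I would allow regularised through-plane displacement separately for each hemisphere, joined at the callosum. I would judge the result against point-like held-out features near the blocks on both sides, such as small vessels or sulcal junctions, located independently in the full MRI volume so that depth error counts.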